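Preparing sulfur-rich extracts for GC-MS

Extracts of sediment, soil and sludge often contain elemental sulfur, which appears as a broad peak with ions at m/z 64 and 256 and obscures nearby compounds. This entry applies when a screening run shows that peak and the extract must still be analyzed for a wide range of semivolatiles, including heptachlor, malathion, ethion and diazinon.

Use coarse copper granules. The pesticide degradation warning in EPA Method 3660B concerns fine powder, and switching to tetrabutylammonium sulfite on its account adds work without being gentler overall.

1. Select high-purity, 10–40 mesh granules. Their smaller surface area probably explains why they spare these pesticides.
2. Activate with concentrated hydrochloric acid to strip oxide.
3. Rinse three times each with ultrapure water, methanol and dichloromethane, in that order, to remove acid and then water.
4. Add half-teaspoon portions until fresh copper stays bright, so that the dose matches the sulfur.
5. Refrigerate overnight. Add more if discoloration continues, since sulfur may remain.
6. Treat triplicate solvent spikes to check losses, and a blank to catch plasticizers. Add internal standard afterward, normalize to it, and calculate recovery as 100 × treated/untreated response. Expect about 85–90%. If these pesticides fall well below 80%, check particle size, residual acid and dose.
7. Confirm sulfur removal and recovery in a spiked real extract, subtracting native amounts, because the expected range rests on limited evidence from clean solvent.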